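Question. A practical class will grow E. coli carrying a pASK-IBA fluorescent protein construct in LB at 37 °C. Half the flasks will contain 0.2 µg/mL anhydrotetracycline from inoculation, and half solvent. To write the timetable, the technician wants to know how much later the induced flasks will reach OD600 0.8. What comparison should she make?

Model answer. Induction changes more than the amount of one protein, and such side effects can distort a baseline. Anhydrotetracycline given this early can slow cells carrying even an empty vector, while sparing plasmid-free cells. A protein's own effect can be hidden against that slowed control, which is why toxicity tests are better induced at OD600 0.5.

That error arises only when slowing must be attributed to the protein. A timetable depends on the total delay, and any contribution from the vector will occur in class too.

She should simply grow the class strain with inducer and with solvent, in triplicate under class conditions, read OD600 every 30 minutes, and subtract the mean times taken to reach 0.8.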